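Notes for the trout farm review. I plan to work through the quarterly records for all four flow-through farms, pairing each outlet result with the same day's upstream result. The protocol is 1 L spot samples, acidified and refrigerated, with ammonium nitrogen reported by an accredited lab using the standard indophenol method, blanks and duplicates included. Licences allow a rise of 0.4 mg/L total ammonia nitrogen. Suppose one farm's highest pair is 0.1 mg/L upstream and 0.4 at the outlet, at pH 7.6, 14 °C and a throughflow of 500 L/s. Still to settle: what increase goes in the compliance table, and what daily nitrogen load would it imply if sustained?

I first need to know whether the lab's ammonium nitrogen is the quantity in the licence. If it omitted un-ionised ammonia, the discharge would be understated. But acidification converts ammonia to ammonium, and the alkaline indophenol reaction measures both original forms together, so the result is already total ammonia nitrogen. At pH 7.6 and 14 °C, only about 1% is un-ionised anyway, while the rise would have to be a third larger to reach the limit.

Next I wonder whether errors really cancel between the two samples. A shared blank offset does, but a proportional recovery error scales the difference, and the outlet carries extra organic matter. Preservation acid could also suppress colour relative to the standards if it weren't neutralised. To hide a breach, recovery would need to be below about 75% in both samples, or 80% at the outlet alone. That is unlikely for dilute freshwater in an accredited lab, where handling acidified samples is routine.

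The pair also needs to represent the same water. On a flow-through farm, inflow and outflow should be nearly equal, so same-day subtraction is reasonable, although a spot result describes only that sampling occasion.

I'd enter an increase of 0.3 mg/L total ammonia nitrogen, compliant with the permitted 0.4 mg/L rise, with no speciation correction. Multiplying by 500 L/s gives 150 mg/s, or 12.96 kg over 86,400 seconds. I'd report that as about 13 kg of added ammonia nitrogen per day, if sustained.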